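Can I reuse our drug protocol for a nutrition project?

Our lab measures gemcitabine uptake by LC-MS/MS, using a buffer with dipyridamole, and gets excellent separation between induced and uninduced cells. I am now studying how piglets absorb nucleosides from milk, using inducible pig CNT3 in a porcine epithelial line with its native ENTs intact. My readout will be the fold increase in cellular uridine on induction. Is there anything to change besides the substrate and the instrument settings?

Best answer: Yes, reselect the inhibitor. Dipyridamole can suit gemcitabine yet cost you about half your uridine ratio, because uninduced readings rise faster than induced ones. Cells contain their own uridine, which your instrument detects and a broad ENT block may retain.

That mechanism is unconfirmed and pig cells could behave differently. Try 50 nM NBMPR, which tends to keep controls low, against 5 µM dipyridamole and no inhibitor. Include substrate-free dishes for each to spot rising background. Use the buffer with the best unsubtracted induced/uninduced ratio, even if its peaks are smaller.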